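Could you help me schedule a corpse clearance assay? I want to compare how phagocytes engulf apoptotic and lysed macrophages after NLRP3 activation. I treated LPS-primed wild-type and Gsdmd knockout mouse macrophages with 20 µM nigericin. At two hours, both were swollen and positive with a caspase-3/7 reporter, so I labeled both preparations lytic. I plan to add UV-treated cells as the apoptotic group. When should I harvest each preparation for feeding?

Reclassify the knockout deaths using 5 mM ATP before choosing harvest times. Nigericin can give these cells a necrotic appearance despite active apoptotic caspases, probably through its own osmotic action. Your supposedly lytic group could therefore contain apoptotic cells, undermining the engulfment comparison. The endpoint reporter cannot resolve this, as it also marks pyroptotic cells.

Load primed cultures with reporter and 0.1 µg/mL propidium iodide (PI) two hours before ATP. Take a baseline, then photograph every few minutes, continuing past two hours. Include an NLRP3-inhibited ATP well, and disregard passing blebs.

Subtract each cell's reporter onset from its PI onset. Call it apoptotic if it shrinks and fragments with a positive lag beyond the wild-type range. Call it lytic if it swells and both signals arrive together. Leave mismatches unassigned.

Harvest ATP-treated knockouts when they have fragmented but still exclude PI, and wild-type cells once they admit it. Experience with nigericin varies between labs, so check your original preparations too by blotting for strong caspase-3 and caspase-8 cleavage.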